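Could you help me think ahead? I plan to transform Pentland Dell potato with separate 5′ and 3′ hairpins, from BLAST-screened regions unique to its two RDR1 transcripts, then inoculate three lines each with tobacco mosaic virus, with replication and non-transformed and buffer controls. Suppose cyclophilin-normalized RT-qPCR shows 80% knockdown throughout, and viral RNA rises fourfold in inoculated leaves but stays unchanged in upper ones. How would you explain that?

My first question would be whether the hairpins also silence RDR2 or RDR6. That generally needs near-perfect matches over roughly 21 nucleotides, and these families are quite divergent. Your regions are screened, and two separate sequences would have to produce the same off-target effect. Secondary siRNAs spreading along RDR1 would face the same divergence, so this is an unlikely explanation.

Leftover inoculum could contribute to the local signal, since TMV particles are very stable. However, equally inoculated leaves should retain similar amounts, which would compress the difference rather than create it. Fourfold is about two PCR cycles, compared with perhaps half a cycle of normalization noise. It is also biologically modest: over roughly five to ten viral doublings, an extra 15 to 30% per round would produce it. Reducing RDR1 transcript to a fifth could plausibly do that.

The upper leaves need more care, because an unchanged signal could be at a floor or a ceiling. TMV often spreads poorly in potato, and four times a negligible amount may still be undetectable. If it does spread, phloem entry and unloading can limit delivery regardless of the amount in the source leaf. A fourfold head start is also only two doublings, roughly hours to a couple of days of active replication, and could disappear as both genotypes plateau over two or three weeks. Your buffer controls will distinguish background from real systemic infection.

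I would read the result as RDR1 restricting TMV accumulation in inoculated leaves, through replication or cell-to-cell spread, with no detectable systemic effect at this knockdown. If upper leaves match the buffer controls, a barrier to systemic infection remains intact. If they are clearly infected, residual RDR1 or other defenses such as RDR6 may suffice there, and earlier sampling would reveal any transient lead.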